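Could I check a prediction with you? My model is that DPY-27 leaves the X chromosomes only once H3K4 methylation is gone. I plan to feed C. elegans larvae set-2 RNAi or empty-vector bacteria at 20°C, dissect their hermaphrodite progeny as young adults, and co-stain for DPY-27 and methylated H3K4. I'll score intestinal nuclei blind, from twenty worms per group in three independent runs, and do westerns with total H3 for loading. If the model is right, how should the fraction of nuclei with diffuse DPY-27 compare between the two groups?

At first sight, set-2 RNAi should remove the mark, release DPY-27 and give you more nuclei with diffuse staining than empty vector does. But your model requires the methylation to be gone, so I have to ask whether this treatment gets you there.

Feeding RNAi usually leaves some protein, and SET-2 isn't the worm's only H3K4 methyltransferase, because SET-16 also contributes. Losing SET-2 mainly lowers trimethylation, with a lesser effect on dimethylation, so I'd expect plenty of methylated H3K4 to remain in intestinal nuclei. A western could show a convincing drop, especially for H3K4me3, while those nuclei still have enough to retain DPY-27. Your co-stain will help, provided you examine all three methylation states.

To test the model, I'd combine a set-2 null with set-16 depletion and score nuclei in which the marks are undetectable. With set-2 RNAi alone, expect a similarly low fraction of diffuse nuclei in both groups, even if your model is right.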